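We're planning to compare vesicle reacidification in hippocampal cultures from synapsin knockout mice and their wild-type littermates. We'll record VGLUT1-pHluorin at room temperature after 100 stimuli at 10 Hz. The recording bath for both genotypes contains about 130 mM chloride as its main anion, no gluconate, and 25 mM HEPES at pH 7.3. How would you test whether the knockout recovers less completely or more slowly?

A direct comparison in your usual bath will answer this. HEPES becomes a concern when gluconate replaces chloride, because 20–25 mM then keeps glutamatergic vesicles from reaching resting pH. Such experiments need a low-buffer repeat and a second substitute anion. Both your genotypes will be in about 130 mM chloride, where control vesicles reacidify completely in 25 mM HEPES.

Interleave the genotypes on each imaging day and analyse them blind. Subtract the baseline, normalise to the end of the train and fit the final level. Treat independent cultures as your replicates.

The overall decay reflects retrieval as well as acidification. To tell them apart, rapidly apply pH 5.25 saline, buffered with 45 mM MES instead of HEPES, just after stimulation. Fit the fading of the protected signal and run an unstimulated quench alongside. Wild-type boutons should have a time constant close to 5 seconds. If the knockout stays bright, a late acid pulse will show whether that signal is on the surface or inside vesicles.

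Keep 25 mM HEPES for both groups, and interpret a reproducible difference as an effect of genotype.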